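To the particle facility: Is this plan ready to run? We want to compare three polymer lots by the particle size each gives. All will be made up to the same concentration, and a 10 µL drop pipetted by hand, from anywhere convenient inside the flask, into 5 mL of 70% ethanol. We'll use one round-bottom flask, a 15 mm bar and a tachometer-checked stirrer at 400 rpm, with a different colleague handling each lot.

Most people would ask whether the stirring is reproducible, but one bar and a verified speed take care of that.

My concern is that the way the addition arrives is free to change along with the thing being compared. A drop carries so little energy that its delivery seems irrelevant. Yet its arrival speed probably decides whether it stays on top or enters the circulating liquid, and so how soon it is diluted.

Here, each colleague will have a habitual pipette position, and each lot has its own colleague. The lot released closest to the surface should mix most slowly and may give larger particles. You could reject good polymer because of how someone holds a pipette.

In your flask at 400 rpm, expect a drop falling 3.5 cm to mix about five times faster than one released at the surface. That is as large a change as doubling the stirrer speed, which you would never allow between lots. The effect can disappear with weak stirring, so no single correction factor will remove it.

Please clamp the pipette and measure its height from the liquid surface. Before the comparison, run one lot at 0, 1.75 and 3.5 cm, each at 200, 400 and 800 rpm, and we'll film four indicator drops per setting to time the mixing. Pick a pair with acceptable size, polydispersity and yield, and use it for all three lots.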